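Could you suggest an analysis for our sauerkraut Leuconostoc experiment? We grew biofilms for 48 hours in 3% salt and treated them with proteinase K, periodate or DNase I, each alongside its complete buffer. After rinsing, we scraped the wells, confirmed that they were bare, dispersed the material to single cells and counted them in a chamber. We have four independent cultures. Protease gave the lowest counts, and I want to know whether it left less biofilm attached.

You can use the ordinary comparison of treated and control wells. Trouble arises when crystal violet stands in for biomass, because protease or periodate can deepen staining, possibly by loosening a layer that remains attached and binds more dye. You counted the cells themselves, so dye uptake cannot affect your answer.

For each culture, convert the counts to cells per well and divide each treated value by its buffer control. Take the logarithms of these ratios, calculate their mean and 95% confidence interval, and transform back. Use the four cultures as your replicates, averaging any duplicate wells first.

If the protease interval lies below one, report that treatment left fewer cells attached. The percentage reduction is 100 × (1 − ratio). This supports a role for protein in building or retaining this strain's biofilm.

Analyze periodate and DNase in the same way, adjusting for multiple comparisons if you test all three. The DNase wells deserve equal attention, since neither two days of growth nor salt alone excludes an enzyme-sensitive DNA scaffold.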